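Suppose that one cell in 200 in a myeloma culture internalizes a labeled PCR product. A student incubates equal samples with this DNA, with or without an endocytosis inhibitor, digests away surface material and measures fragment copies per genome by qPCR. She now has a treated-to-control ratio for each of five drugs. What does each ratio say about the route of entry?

Bulk qPCR adds up all the DNA that survives digestion, whichever cells hold it and however it entered. Reading the ratio as remaining endocytosis assumes that the drug opens no other way in.

1. Take N cells, of which a fraction f are competent and acquire q copies each. The control contains Nfq copies.
2. Let the drug leave a proportion r of that uptake. Competent cells now contribute Nfqr.
3. Let it also make a fraction d of all cells newly leaky, each retaining kq copies that surface digestion fails to remove. These contribute Ndkq.
4. Add the contributions and divide by the control, neglecting overlap between the groups. The ratio is R ≈ r + kd/f.

Inhibition can subtract at most 1 from the ratio, but damage is multiplied by 1/f, here 200. If k = 1, leakage in 0.5% of cells conceals a complete block, and leakage in 5% adds 10. A culture that is 95% viable can thus be useless for this purpose.

The procedure follows from these terms. Measure f with fluorescent DNA after protease stripping, confirming by confocal microscopy that it is inside. At each dose, include an impermeant dye with the DNA and take the increase in stained fraction as d. Estimate k by dividing the probe brightness of leaky cells by that of competent cells. Keep only doses where kd/f is far below the decrease sought, or else sort intact cells or change drugs. Repeat this for every cell type, since the damaging drugs differ.

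Then apply DNase followed by proteinase K, run qPCR and compare it with positive-cell counts. Accept a route when independent inhibitors repeatedly lower internalized DNA. A large rise leaves that route untested.

This model is unvalidated, and the evidence for damage is mainly cytological. Check whether your extra DNA-positive cells also admit the dye.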